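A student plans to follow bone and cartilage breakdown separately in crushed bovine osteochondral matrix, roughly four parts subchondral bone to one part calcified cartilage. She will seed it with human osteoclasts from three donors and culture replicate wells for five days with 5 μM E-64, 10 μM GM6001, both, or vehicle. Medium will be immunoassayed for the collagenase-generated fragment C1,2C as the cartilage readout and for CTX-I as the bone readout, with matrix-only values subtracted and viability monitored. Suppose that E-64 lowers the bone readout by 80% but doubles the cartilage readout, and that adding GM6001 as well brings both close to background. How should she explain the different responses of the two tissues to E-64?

The interpretation depends on which collagen feeds each assay. C1,2C recognizes a collagenase-generated end shared by type I and type II collagen, so bone also contributes to the supposed cartilage readout. With roughly comparable collagen contents, the four-to-one mixture supplies about 80% type I. Cartilage would need to yield about four times more fragment per unit mass merely to match bone. Matrix-only subtraction cannot remove this contribution, because the cells generate it.

The two signals also depend on different enzymes. Cathepsin K generates CTX-I and can digest collagenase fragments further. E-64 blocks it, leaving demineralized collagen available to matrix metalloproteinases and allowing their products to survive. If bone supplied roughly 80 of 100 baseline C1,2C units, a rise to 180 would explain the entire doubling with cartilage unchanged. Cartilage alone would have to rise sixfold, from 20 to 120. Suppression by added GM6001 supports metalloproteinase involvement but cannot identify the tissue.

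She should therefore not explain this as two tissues responding differently. The likeliest reading is a shift, largely within bone collagen, from cathepsin K products to metalloproteinase products, through increased cleavage, better fragment survival or both. The 80% fall in CTX-I likewise need not mean 80% less bone breakdown, and the cartilage response remains unknown. She should measure a type II-specific fragment, such as C2C or C2M, and run the same treatments on cartilage-free bone prepared identically, where E-64 should also raise C1,2C.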